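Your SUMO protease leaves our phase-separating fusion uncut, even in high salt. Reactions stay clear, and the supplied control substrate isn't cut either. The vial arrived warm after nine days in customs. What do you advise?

The protease most likely lost activity in transit, since it also fails on the control. Please send us the lot and order numbers, mention the warm delivery, and request a replacement, ideally from local stock or with customs paperwork cleared in advance.

If you ran the control only in high salt, repeat it at 150 mM NaCl, pH 8, with 1 mM fresh DTT for an hour at 30 °C. If it stays uncut, stop using the vial.

Meanwhile, keep your fusion frozen in its storage buffer, or borrow some Ulp1, which cuts standard SUMO (Smt3) tags. Test the replacement on the control first, then try your fusion at around 300 mM NaCl, since higher salt can slow cleavage. Judge by SDS-PAGE, as cleaved protein may stay clear.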